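Calcium dye injected under a mouse kidney's capsule lights up the proximal tubules and leaves the collecting ducts nearly dark. I gather that it probably never reaches them, so their flat traces say nothing about whether they respond.

My reading on implanted catheter pieces is similar. An active antibiotic can seem useless against bacteria inside intact tubes, probably because tissue plugs keep it out. In both cases, a sheltered target passes for a negative result.

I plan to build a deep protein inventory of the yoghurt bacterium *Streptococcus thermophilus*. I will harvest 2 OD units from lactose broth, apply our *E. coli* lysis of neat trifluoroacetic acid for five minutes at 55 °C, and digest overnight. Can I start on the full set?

My acid, like the dye and the drug, has an obstacle to cross, here a thick wall. My inventory could come up short. I can only suspect this, since acid works well on *Bacillus* yet gives about a third of bead-beating's peptides in *Staphylococcus aureus*, perhaps because of the wall. Sterile plates and normal protein yields conceal that loss, so I need identifications from my own species.

First I'll split a culture and compare acid with bead-beating in 8 M urea, in triplicate. I'll use equal peptide loads and identical acquisition, with match-between-runs off, and adopt the acid only if it reaches comparable depth.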